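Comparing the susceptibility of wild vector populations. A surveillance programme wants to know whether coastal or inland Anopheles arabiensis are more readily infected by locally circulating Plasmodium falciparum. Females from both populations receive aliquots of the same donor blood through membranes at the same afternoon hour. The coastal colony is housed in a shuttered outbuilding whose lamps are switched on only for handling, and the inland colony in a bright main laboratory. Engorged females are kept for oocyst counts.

A difference between these colonies could reflect their housing. In Anopheles coluzzii, darkness from a few hours before an infectious meal until the following morning increases oocyst prevalence and intensity. It does so at an unchanged feeding hour and without a detectable change in meal size, so synchronised feeds and selection for engorgement are inadequate safeguards. The working expectation is that the shuttered colony will look more susceptible, even if the populations are alike.

The essential step is to equalise light exposure. Rear both populations under the same 12:12 cycle and match their ages. On the day of the assay, darken every cup for three hours, feed under foil, and hold the cups in opaque containers for about 18 hours before restoring the cycle. If both buildings must be used, place both populations in each, enclose them identically, and verify temperature and humidity inside the containers.

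The evidence for the effect comes from a single laboratory, colony and parasite strain. Other species and several days of darkness are untested, so a local check is needed. Divide each cohort between dark and lit cups in one incubator, offer the same blood, and repeat over several feeds. Compare meal sizes in a subsample.

Fit prevalence with a binomial model and counts with a negative binomial model, adding zero inflation where required. Population and lighting are fixed effects, while feed and cup are random. Examine each feed as well as the pooled estimate. Where population, building and lighting coincide, their contributions cannot be separated.

Choose one population as the reference, and look for at least 50% prevalence and five oocysts per midgut in it, although donor blood may fall short. Report those values with the relative reduction, 100 × (1 − comparison/reference). Give both prevalence and intensity, since prevalence saturates in heavy infections.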